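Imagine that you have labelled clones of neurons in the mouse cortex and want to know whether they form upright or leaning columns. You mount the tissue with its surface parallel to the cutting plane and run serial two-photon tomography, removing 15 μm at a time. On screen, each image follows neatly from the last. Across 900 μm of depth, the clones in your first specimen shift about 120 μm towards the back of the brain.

You might announce a lean of nearly eight degrees. But think of a deck of cards pushed gently sideways. Each card almost covers its neighbour, yet the deck slopes. Your images can do that too, and two microns per cut would produce this whole result. Aligning the neurons cannot help, because their slope is the unknown.

So we embed the next specimen among fluorescent agarose beads, about ninety microns wide, a few hundred to a plane. Slice a ball at any height and the circle's centre has the same x and y. If that centre moves, the plane has moved.

Locate the centres and match them between successive sections. For every match, take the measured shift minus the difference in plane offsets. Square it, divide by the sum of the two centre variances, and minimise the total over all planes at once, holding one fixed. Do this for both axes, subtract the offsets, and only then measure your columns.

The blade probably causes this drift, but that is unproven. Plot your own offsets, and check that beads excluded from the fit come out upright.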